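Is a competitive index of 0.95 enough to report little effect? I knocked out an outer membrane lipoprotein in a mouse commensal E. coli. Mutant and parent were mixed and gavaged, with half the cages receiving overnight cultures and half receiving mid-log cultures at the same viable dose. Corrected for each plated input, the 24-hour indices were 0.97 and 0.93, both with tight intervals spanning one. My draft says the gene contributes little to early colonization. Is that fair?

Yes, it is. An index near one can mislead when an envelope mutant is dosed solely from overnight culture, because stationary cells may lack a weakness that growing cells have. Half your cages received mid-log cells, and the mutant competed just as well there, so that masking does not explain your result. You have also corrected for the actual inputs. Go ahead and report each geometric mean with its interval and inoculum phase, and say that the gene contributes little in this mouse model at 24 hours.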